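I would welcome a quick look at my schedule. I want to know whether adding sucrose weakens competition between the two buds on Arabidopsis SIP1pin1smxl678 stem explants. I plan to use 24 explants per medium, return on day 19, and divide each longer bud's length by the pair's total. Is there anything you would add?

Similar final lengths in SIP1pin1smxl678 often arise in turns: one bud dominates and stops, and then the other catches up. Your ratio would then be low despite the earlier dominance.

Add daily measurements of both buds on both media. For each explant, graph top against bottom length, connecting consecutive days. Simultaneous growth follows the diagonal, whereas taking turns follows an axis before veering toward the diagonal. If nothing veers, compare the final ratios. Otherwise, show the graphs with them, and do not take a low ratio to mean that sucrose weakened competition.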